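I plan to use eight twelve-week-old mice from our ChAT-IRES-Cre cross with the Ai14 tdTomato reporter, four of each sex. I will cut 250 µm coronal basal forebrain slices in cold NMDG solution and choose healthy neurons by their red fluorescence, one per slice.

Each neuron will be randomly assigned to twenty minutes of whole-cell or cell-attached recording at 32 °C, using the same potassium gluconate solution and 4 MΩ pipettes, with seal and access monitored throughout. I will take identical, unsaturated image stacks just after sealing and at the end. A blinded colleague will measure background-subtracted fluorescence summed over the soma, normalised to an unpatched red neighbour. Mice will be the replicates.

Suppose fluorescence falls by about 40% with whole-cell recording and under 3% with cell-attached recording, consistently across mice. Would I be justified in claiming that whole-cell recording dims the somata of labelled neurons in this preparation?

A loss of 40% is large, so any rival explanation has to produce a large effect in one group and almost none in the other. Bleaching cannot easily do that, because both groups receive identical imaging and the unpatched neighbour shares the exposure. Slice ageing and drifting illumination are shared in the same way. Your cell-attached neurons also experience the pipette's approach, the puff of potassium solution and twenty minutes under a seal, and they lose under 3%.

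Could breaking in change the measurement without changing how much light the soma gives off? Cells can swell or shift during whole-cell recording, which would lower the mean brightness in a single focal plane. But you are summing over the soma in a stack, so the same fluorescence spread through a slightly larger or displaced volume still gets counted. The images are unsaturated, and your colleague cannot favour a group when drawing outlines. Monitoring the seal and access also tells you that each cell stayed in its assigned configuration.

Choosing healthy red cells may favour bright ones, but you randomise afterwards and compare each cell with its own starting value. Consistency across eight mice rules out one unusual animal driving the result. The reporter marks any cell with a history of Cre expression, which would matter if you claimed that every neuron was cholinergic, but your claim concerns only labelled neurons.

The result is also physically reasonable. The tdTomato in Ai14 is a soluble protein of about 54 kDa, and breaking in connects the cytoplasm to a vastly larger volume containing none, so substantial loss over twenty minutes is plausible. Your experiment does not separate that washout from an effect of the internal solution on the fluorophore, but either would be dimming caused by whole-cell recording.

So yes, with those results I would be confident in the claim as you have worded it. Run the experiment as planned, and offer washout as the likely explanation.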